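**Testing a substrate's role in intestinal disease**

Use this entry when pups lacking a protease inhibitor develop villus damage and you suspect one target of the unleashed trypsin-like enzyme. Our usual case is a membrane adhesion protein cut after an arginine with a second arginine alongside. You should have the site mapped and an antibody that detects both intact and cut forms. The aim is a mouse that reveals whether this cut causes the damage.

1. Substitute glutamine for the P1 arginine, directly before the cut, and spare its neighbor. Glutamine drops the charge at similar bulk. A precautionary second change may offer little and produce a null-like pup whose illness masks rescue.

2. Use cultured cells only to discard failures, because badly impaired variants can express, localize and dimerize normally.

3. Benchmark otherwise normal homozygotes against wild types and substrate and protease knockouts, using survival, histology and gut permeability. This is the decisive check. Animals resembling the substrate knockout cannot test rescue, while those resembling the protease knockout suggest that physiological cleavage matters.

4. Quantify cutting in inhibitor-deficient knock-in tissue, since culture can conceal it. With r as cleaved divided by intact signal on one blot, suppression is (r_disease − r_knockin) / (r_disease − r_healthy). Only substantial residual cutting justifies more substitutions.

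5. Score rescue early, before any defects from the allele itself confuse the picture.

6. If disease persists, delete the protease too. Recovery with no further fall in cleavage implicates another protease action. Check total substrate, which can disappear without being cut.

These defaults derive from one protein, so never skip step 3.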